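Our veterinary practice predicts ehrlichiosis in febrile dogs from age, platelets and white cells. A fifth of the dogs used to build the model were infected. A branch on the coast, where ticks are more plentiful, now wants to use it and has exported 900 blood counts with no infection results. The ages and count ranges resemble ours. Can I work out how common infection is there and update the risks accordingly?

Your export cannot reliably supply that figure. Methods that infer prevalence from scores, such as expectation-maximisation, can mistake differences in breeds, analysers or other illnesses for ehrlichiosis, while averaging predictions leans towards your original fifth.

Run confirmatory tests on consecutive febrile dogs at the branch, including low scorers. Around 100 will place prevalence π within about ten percentage points. Multiply each dog's predicted odds by [π/(1 − π)]/0.25, the ratio of local to training odds. Then check the revised risks against confirmed results, preferably from other dogs at that branch.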